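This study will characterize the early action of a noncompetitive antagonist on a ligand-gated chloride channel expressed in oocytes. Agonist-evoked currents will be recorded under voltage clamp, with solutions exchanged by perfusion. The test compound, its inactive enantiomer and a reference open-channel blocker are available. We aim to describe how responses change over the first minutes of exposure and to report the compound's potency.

Onset and potency will be measured in different cells. The primary onset outcome will be the first peak on simultaneous exposure to drug and agonist, analyzed for a change in either direction. An allosteric antagonist may potentiate on first contact, which a model of slowly accumulating block cannot represent.

For scale, 100 nM lotilaner arriving with 1 μM GABA at unexposed Drosophila RDL is expected to give a first peak of about 130% of control and later peaks of about 70%. Fipronil reduces even the first response. Evidence for the overshoot is confined to those conditions, so its presence with other drugs, receptors or agonist concentrations must be tested.

1. We will determine the agonist concentration-response curve and select approximately EC10 or lower, limiting desensitization and allowing increases to show.
2. Only cells with no previous drug exposure will be eligible. Five 30-second agonist pulses at one-minute intervals will establish a stable baseline.
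3. Drug and agonist will then arrive together for two to five pulses with unchanged timing.
4. Peak and end-of-pulse currents will each be expressed as 100 × test current / corresponding current in the final control pulse. Results will be summarized by pulse number, since averaging across pulses can cancel enhancement against inhibition. Exceeding 100% will not be grounds for exclusion.
5. The procedure will be repeated with the reference blocker, which should inhibit during pulse one, and the enantiomer, which should remain within about 10% of control. Chiral purity will be verified because active contamination matters at high doses.
6. Additional cells will provide the IC50, using about 75 seconds of preincubation per concentration and agonist near EC50.

The potency curve will not be used to predict onset, because preincubation hides any overshoot and can overstate early block. An initial increase will not be taken as proof of a binding mechanism or of a similar effect in treated animals.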